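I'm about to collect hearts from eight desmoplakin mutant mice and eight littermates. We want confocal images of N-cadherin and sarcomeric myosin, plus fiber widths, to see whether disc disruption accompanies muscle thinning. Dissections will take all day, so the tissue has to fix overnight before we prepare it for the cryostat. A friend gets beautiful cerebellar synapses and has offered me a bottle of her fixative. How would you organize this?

The usual shortcut is to adopt a successful brain fixative unchanged, but if hers is 9% glyoxal/8% acetic acid, it could spoil all three readouts. It flattens N-cadherin contrast, can abolish sarcomere staining and shrinks fibers enough to mimic thinning. Merely lowering the acid is unsafe, since disc labeling suffers even below 1%.

Make your own solution with 15 mL of 40% glyoxal and 185 mL PBS, giving 3%, with neither acid nor ethanol. Note the pH and refrigerate it in the dark for up to a month. Flush each left ventricle with PBS, follow with fixative and soak the heart overnight at 4°C. After washing, allow one night in 15% sucrose and another in 30%. Give cryosections an hour in PBS containing 0.5% Triton X-100 and 0.2% Tween-20 before blocking.

This advice rests on few hearts, so rehearse on spare wild types alongside 15-minute and overnight paraformaldehyde controls. Look for clear myosin bands, high peak-to-valley ratios across discs and closely packed fibers with eosin.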